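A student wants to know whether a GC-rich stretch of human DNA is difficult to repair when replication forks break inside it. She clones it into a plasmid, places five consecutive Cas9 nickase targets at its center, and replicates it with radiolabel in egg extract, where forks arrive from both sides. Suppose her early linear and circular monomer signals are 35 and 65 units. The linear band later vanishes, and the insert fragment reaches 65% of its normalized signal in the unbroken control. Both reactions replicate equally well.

**Question 1. Do these numbers show completed repair?**

They do not. Every collapse produces one linear daughter (L) and one circular daughter (C), so the collapsed fraction is f = 2L/(L + C), here 0.70. Without repair, the expected signal is 1 − f/2, or 0.65, which is exactly what she has. Unequal replication would require an adjustment, and rapid repair would make f an underestimate. Were the linear band obscured, she could use f = 2(1 − C/C₀), with C₀ being the control's highest circular signal. The vanishing band proves little, since broken molecules can enter high-molecular-weight products with synthesis unfinished.

**Question 2. Can she blame the human sequence?**

She cannot, because five tandem Cas9 targets can give this outcome in otherwise repairable DNA. The array that makes collapse efficient can also suppress the synthesis she wants to measure. Persistent Cas9 binding is the probable explanation, but it remains unproven. Nobody should assume that three targets or wider spacing would be safe, as those designs are untested.

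**Question 3. How should she repeat the experiment?**

She should cut back to one target, both in this insert and in an ordinary comparison insert, and proceed as follows.

1. Verify that the guide does not recognize the loading control.
2. Add the nickase complex during the final ten minutes of licensing, with nuclease-dead Cas9 in parallel.
3. Measure f again from early undigested samples, expecting a lower value.
4. Recover DNA at about two hours with phenol–chloroform, as spin columns lose large products.
5. Digest, and normalize the insert signal to a control fragment and then to the nuclease-dead reaction.
6. Test for an excess over the new baseline across about six replicates, because results vary considerably.

If both inserts stay at baseline, she needs a positive control: gel-purified circles with endonuclease-made nicks, kept open by Tet repressor on flanking operators.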